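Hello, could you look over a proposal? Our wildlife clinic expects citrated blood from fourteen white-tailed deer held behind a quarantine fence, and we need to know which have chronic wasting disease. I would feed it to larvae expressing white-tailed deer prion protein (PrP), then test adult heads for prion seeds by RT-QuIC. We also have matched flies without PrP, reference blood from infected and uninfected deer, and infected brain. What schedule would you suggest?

Testing heads is the customary route, but it will miss infected donors. In these flies, infected deer blood accelerates climbing loss and death while leaving heads RT-QuIC negative.

Begin with coded reference bloods, matched for anticoagulant and storage, plus buffer and 1:100 infected brain. Assay heads at day 40. Proceed if the brain control works and infected blood alone among the bloods harms only PrP flies, without seeding.

Give third-instar larvae of both lines 250 microlitres of 1:100 blood in buffered saline. Keep adults on clean food at 25 °C. Repeatedly tap down three groups of 15 age-matched, mated females, counting the top and bottom zones after a fixed interval. Score (N + top − bottom)/(2N), with N the total. Log deaths three times weekly for a log-rank comparison.

A deer is presumptively positive when only PrP flies decline faster than on uninfected blood, whatever their heads show. Report the rest as "not detected". Since error rates have yet to be established, confirm positives by lymphoid tissue immunohistochemistry.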